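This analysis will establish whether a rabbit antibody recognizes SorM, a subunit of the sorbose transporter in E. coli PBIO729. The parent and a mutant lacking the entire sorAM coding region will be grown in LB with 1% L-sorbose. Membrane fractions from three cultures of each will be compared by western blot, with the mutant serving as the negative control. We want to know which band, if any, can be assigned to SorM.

**Suitability of the control.** PBIO729 continues to grow on 1% sorbose after sorAM is deleted. That would disqualify the mutant if its job were to represent cells unable to use the sugar, which would call for a sorE deletion and an allowance for the resulting sorbose sensitivity. Here its only job is to lack the antigen. Cells without the coding sequence make no SorM, whatever they are feeding on. A sorE mutant retains sorM and would be the wrong control.

**Procedure.** We will harvest both strains at matched density, load equal amounts of membrane protein, and verify transfer with a total-protein stain. Paired samples will share a blot and an unsaturated exposure. Band intensities will be background-subtracted and normalized to total protein in the lane.

**Interpretation.** A band near the expected size that appears in every parent sample and in no mutant sample will support recognition of SorM. Bands shared by both strains will be scored as cross-reactive. The sorAM deletion will serve as the negative control as planned.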